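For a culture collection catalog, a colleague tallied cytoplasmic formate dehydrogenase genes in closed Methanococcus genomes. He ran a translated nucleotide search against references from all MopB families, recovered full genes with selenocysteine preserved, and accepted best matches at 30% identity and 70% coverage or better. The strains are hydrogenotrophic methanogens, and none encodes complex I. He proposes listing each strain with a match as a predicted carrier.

His tally can go ahead. Best-match counts become inflated when genomes contain relatives that kept the enzyme's fold but lost its cofactor. For cytoplasmic formate dehydrogenase, that relative is the complex I subunit NuoG, and wherever it may occur, every hit needs its metal-ligating residue checked. These genomes are closed and encode no complex I, so that source of false matches is absent. He should divide the number of strains with an assigned gene by the number searched and report the result as predicted gene prevalence, as he intended.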